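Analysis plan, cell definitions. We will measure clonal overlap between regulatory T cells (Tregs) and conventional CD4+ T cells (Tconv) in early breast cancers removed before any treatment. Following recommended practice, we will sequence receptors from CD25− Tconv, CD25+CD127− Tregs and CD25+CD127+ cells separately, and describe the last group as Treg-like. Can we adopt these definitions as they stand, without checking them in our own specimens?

A local check is required. Treg-like expression in CD25+CD127+ cells is known from advanced, largely chemotherapy-treated disease. In untreated early tumors, FOXP3+CD127+ cells share clones with Tregs, but our gate might miss them. We will first stain aliquots for CD4, CD25, CD127, FOXP3, CCR8 and CTLA4, check that the gate captures those cells, and compare all three populations within each tumor. Because pooling can raise overlap, we will calculate it with double-positives separate and then within Tconv. We will use "Treg-like," without implying lineage, only where they match Tregs.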